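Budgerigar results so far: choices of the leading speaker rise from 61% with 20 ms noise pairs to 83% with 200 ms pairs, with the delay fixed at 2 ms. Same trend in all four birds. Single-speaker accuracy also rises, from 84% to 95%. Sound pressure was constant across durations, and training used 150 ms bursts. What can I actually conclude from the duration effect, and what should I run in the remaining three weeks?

You can conclude that lead choices increase with duration in these birds, but not yet that precedence itself strengthens. The short sounds are also harder to localize, carry 10 dB less energy and are less like the training sound.

Guessing alone probably doesn't explain it. Dividing lead preference above chance by single-speaker accuracy above chance gives 11/34, or 0.32, at 20 ms and 33/45, or 0.73, at 200 ms. Calculate that per bird with confidence intervals, remembering that it treats single-speaker errors as random guesses.

I'd use the three weeks this way:

1. In week one, train with single speakers at 20, 60 and 200 ms, then retest the pairs. If the gap closes, unfamiliarity was the likely cause.
2. In week two, test 20 and 200 ms at the original level, plus 200 ms lowered by 10 dB to match energy. Include single speakers throughout. If quiet, long pairs still win, energy is an unlikely explanation.
3. In week three, aim to reach 100 trials per bird in each key condition. If time remains, gate lead and lag on and off together. A surviving preference at 200 ms would show that the ongoing sound contributes, and it should vanish with independent noises gated the same way. In humans, the overlap between a broadband noise and its copy favors the lead more as it lengthens, possibly because timing cues count most while each band's envelope rises. That may not hold for budgerigars.

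Keep pairs to about 20% of trials and reward them regardless of choice, so you don't teach a lead preference.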